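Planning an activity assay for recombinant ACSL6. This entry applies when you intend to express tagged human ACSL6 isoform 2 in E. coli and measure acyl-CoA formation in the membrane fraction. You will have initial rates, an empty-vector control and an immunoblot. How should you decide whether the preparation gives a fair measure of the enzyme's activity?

A quick reading can label a working enzyme as weak or dead. With a C-terminal S-tag, this isoform has roughly a tenth of the activity it has with N-terminal hexahistidine at 5 μM oleate. It is unresolved whether tag position or identity is to blame. Results differ between labs, so test your own construct.

**Fix to try first:** Put hexahistidine on the N-terminus of the full-length protein and stop translation immediately after the last native residue.

**Check:** Express untagged, N-tagged and C-tagged versions separately, using one vector and your intended tag. Assay three independent membrane preparations at 5 μM and saturating oleate, with Triton X-100 below 0.1 mM. Subtract the empty-vector rate and divide by the amount of ACSL, measured with one anti-ACSL antibody. The untagged rate must clearly exceed background. This reveals whether the tag changes activity, though not why.

**Action:** Remeasure doubtful values instead of multiplying by ten. Use a tagged form that matches the untagged enzyme, and if neither matches, report the untagged values.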